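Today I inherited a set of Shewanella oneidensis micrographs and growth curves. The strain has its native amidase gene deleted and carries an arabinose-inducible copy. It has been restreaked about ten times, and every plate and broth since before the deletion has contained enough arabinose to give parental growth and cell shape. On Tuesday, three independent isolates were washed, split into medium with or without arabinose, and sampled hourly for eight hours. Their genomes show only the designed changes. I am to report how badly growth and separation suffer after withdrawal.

Chain lengths reflect both the missing enzyme and whatever adjustment the cells have made to living without it. An amidase deletion mutant can look much healthier after about five passages, even with no suppressor detectable by sequencing. That rests on qualitative evidence from one species, but ten restreaks of a plain deletion would send me looking for the earliest stocks to compare with their descendants.

These ten restreaks, though, were all on arabinose. The cells had amidase and separated normally, so they had no defect to adapt to. Their first shortage began on Tuesday, and sampling covers it from the start. I can analyze the data as they are, with no rebuilding or passage series.

1. I'll confirm that the cultures kept on arabinose stayed normal throughout, which controls for the washing.

2. I'll code the image names so that I score blind, and choose fields by a fixed rule.

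3. I'll count cells per chain for each isolate, condition and hour. Long chains stay in, and clumps I cannot resolve get their own category.

4. I'll plot the full distributions and give the median, the upper tail and the fraction of cells in chains of four or more.

5. I'll fit the natural log of blank-corrected optical density against time wherever growth is exponential. Doubling time is ln 2 divided by the slope. Chaining changes light scattering, so I'll read these values alongside the images.

6. I'll compare each withdrawn culture with its own induced half, then summarize across the three isolates, which are my replicates.

7. I'll report the effect against hours since withdrawal, because existing enzyme takes time to dilute and the promoter may leak.

That gives the requested measure of how growth and separation deteriorate over eight hours of depletion. I'll start coding the images this afternoon.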